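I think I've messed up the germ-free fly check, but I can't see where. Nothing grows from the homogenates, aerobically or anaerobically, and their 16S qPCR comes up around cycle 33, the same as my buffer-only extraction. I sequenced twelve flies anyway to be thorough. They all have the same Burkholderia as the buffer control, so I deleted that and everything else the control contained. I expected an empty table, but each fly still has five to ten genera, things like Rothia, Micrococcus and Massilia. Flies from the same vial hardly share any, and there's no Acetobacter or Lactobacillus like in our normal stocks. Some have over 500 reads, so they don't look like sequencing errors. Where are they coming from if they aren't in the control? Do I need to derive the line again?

Your flies look germ-free, and I wouldn't rederive them. Negative cultures, qPCR matching the blank and no Acetobacter or Lactobacillus all agree.

Those genera are almost certainly stray DNA from reagents, plastics and handling. With so little template, each tube catches a different few molecules, so subtracting one blank can't remove them all, and PCR can turn one molecule into hundreds of reads. Real colonists would be shared by vial mates.

Put Burkholderia back as a yardstick within each fly. Genera below roughly a fifth of its reads are indistinguishable from background, and those above it deserve a repeat PCR.

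If you want confirmation, process six to eight blanks, including the homogenising step, and split one into five PCRs. The yardstick holds if Burkholderia dominates throughout while the odd genera vary. Spiking a little bacterial DNA into fly extract and water will also rule out qPCR inhibition.

For routine checks, culture and qPCR are enough, with a conventional fly as the positive control. Rederive if colonies appear or flies consistently amplify about three cycles before the blanks.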